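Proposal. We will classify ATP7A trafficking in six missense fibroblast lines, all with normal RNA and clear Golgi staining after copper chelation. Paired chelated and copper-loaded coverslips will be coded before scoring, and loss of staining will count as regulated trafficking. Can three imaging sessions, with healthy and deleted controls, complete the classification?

Review. Scorer bias is the obvious concern, but coding deals with it.

I paused instead at a conclusion drawn from missing signal, since signals can fail for reasons beyond the one under test. Yeast binding assays, for instance, can miss an interaction, probably because one partner is destroyed too fast to register. Endogenous ATP7A must be concentrated to be seen, so a line that never stains could contain dispersed protein or none.

That ambiguity requires darkness under both conditions, and all six lines stain after chelation. A Golgi signal that then vanishes with copper is the accepted sign of regulated trafficking, while one that persists indicates trapping. No Western blots are needed for this classification. Book the three sessions, use fresh cultures for each, and score the pairs as proposed.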